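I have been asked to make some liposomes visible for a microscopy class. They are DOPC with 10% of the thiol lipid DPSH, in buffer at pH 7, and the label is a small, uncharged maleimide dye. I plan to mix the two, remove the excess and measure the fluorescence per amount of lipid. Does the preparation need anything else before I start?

DPSH's phosphate makes these membranes negative. That would concern me with citrate gold, which at least some negative liposomes repel despite their thiols. For gold, I would plan on making them positive with 25% of the cationic lipid DOTAP by mass. But my label is a small neutral molecule, and no gold particle has to approach the surface. Maleimides react readily with thiols at pH 7. I will mix the dye with the unchanged liposomes, remove the excess on a desalting column and read the fluorescence.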